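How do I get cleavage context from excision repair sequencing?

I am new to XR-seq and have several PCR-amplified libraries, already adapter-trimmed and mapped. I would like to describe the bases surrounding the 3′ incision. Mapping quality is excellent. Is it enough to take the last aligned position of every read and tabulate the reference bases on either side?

Best answer: Not yet, because even a perfectly mapped read can be truncated. Polymerases such as KAPA HiFi can amplify fragments lacking a 3′ adapter by priming on adapter-like insert bases. The trimmer deletes these, moving the apparent cut toward the lesion and leaving a spurious downstream motif.

For each read length, count how often the next three genomic bases, on the read's strand, equal your adapter's first three. Compare that with the product of their background frequencies. If matches are enriched, especially in short reads, drop all matching reads and background sites before tabulating. Otherwise, skip the filter.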